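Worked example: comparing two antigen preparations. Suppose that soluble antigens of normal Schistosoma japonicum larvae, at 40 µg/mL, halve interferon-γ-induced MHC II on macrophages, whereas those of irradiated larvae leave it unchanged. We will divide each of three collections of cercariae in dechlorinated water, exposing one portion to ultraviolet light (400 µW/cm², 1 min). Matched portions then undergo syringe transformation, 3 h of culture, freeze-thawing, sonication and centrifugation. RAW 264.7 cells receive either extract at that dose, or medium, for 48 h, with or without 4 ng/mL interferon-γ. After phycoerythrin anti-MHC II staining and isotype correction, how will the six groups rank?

Interferon-γ should raise MHC II, with only the normal extract blunting that rise. Could endotoxin, which can also suppress induction, create the difference? It would have to be consistently more abundant in the normal extract. Yet the paired portions share their source, water and processing, this ultraviolet dose leaves endotoxin essentially intact, and three hours of culture gives bacterial loads little time to diverge. Contamination is therefore an unlikely explanation for the contrast.

The expected ranking holds. Interferon-γ with medium and interferon-γ with irradiated extract are highest and about equal. Interferon-γ with normal extract follows at roughly half their level. The three groups without interferon-γ sit lowest, all near baseline.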